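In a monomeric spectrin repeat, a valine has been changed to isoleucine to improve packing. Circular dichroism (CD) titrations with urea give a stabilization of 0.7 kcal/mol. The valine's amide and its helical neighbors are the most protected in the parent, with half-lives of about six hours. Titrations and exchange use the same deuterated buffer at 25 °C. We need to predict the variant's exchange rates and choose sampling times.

Begin with an amide that exchanges only when the protein opens. If opening is rare, its rate is

k_obs = k_open × k_int/(k_close + k_int),

where k_int is the rate for the exposed amide.

1. Take the EX2 limit, in which closing is much faster than chemical exchange. Then k_obs = K_open × k_int, with K_open = k_open/k_close. A modest pH change can check this, since observed rates should track intrinsic rates if stability stays constant.

2. Define protection as PF = k_int/k_obs = 1/K_open. The opening free energy is therefore RT ln PF. For amides that require complete unfolding, this equals the global stability.

3. Subtract the parent's value from the variant's to obtain ΔΔG = RT ln(PF_variant/PF_parent).

4. Decide whether the CD gain describes that same opening. It may not when a modification strengthens an independently fraying helix, because that helix contributes ellipticity without controlling core exchange. Here, however, the altered residue and its neighbors are the parent's most protected sites. That observation, which burial alone could not supply, puts the change in the structure that opens last. The CD value can be used as it stands.

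5. Insert the numbers. With RT = 0.593 kcal/mol, protection should rise by exp(0.7/0.593), or about 3.3-fold. Where intrinsic rates are unchanged, six-hour half-lives become roughly twenty hours.

6. Cover about a quarter of a half-life to three half-lives for each protein. After an initial spectrum, collect serial two-dimensional spectra from 1.5 to 18 hours for the parent and from 5 to 60 hours for the variant.

7. Fit each peak to I(t) = A exp(−k_obs × t) + B. Convert the rates to protection factors, allowing for the small intrinsic-rate changes at the substitution, and average ΔΔG over the most protected amides.

The result should lie near 0.7 kcal/mol, within the combined uncertainty of the two methods.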